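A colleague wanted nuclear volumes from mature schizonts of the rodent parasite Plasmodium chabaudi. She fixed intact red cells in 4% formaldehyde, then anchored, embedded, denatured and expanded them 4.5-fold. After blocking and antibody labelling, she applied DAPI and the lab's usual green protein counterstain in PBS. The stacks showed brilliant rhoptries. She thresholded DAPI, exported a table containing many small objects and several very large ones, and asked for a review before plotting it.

The large objects may be touching nuclei, and should be examined before anyone plots them. Her counterstain offers little help in separating them because of how it was diluted.

In P. falciparum gels, DyLight 488 NHS ester in PBS emphasises protein density, which fits her bright rhoptries. The same dye in 3% bovine serum albumin (BSA) delineates the host membrane, parasite membrane and nuclear envelope. Keeping competing protein away from an NHS ester seems chemically sound, but here it costs the boundary contrast. Her blocking step does not compensate, because BSA has to accompany the dye.

She should move a spare expanded gel into PBS, block it for 30 minutes in 3% BSA, add primaries and wash. One portion should then receive 10 µg/mL DyLight 488 NHS ester, secondaries and DAPI, all in 3% BSA/PBS. A second portion should receive them in PBS for comparison. Both need 2.5 hours of gentle shaking in the dark at room temperature, three 10-minute washes in PBS containing Tween-20, and water to re-expand. She should collect Airyscan or similar stacks with planes 0.2–0.3 µm apart, noting the diluent for each.

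The comparison matters because the effect is unexplained and needs validating in her species. Single slices from the BSA portion should show a red cell outline, parasite edges and a ring around each nucleus. She should judge them by those boundaries, even if the image is dimmer.

If the rings appear, she can subtract the NHS channel from DAPI and create surfaces with an automatic threshold. Overlaying these on the original DAPI will expose remaining mergers, false splits or eroded interiors. She can then report expanded volumes or divide by 4.5 cubed, about 91, stating in either case that they are derived from DNA staining.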